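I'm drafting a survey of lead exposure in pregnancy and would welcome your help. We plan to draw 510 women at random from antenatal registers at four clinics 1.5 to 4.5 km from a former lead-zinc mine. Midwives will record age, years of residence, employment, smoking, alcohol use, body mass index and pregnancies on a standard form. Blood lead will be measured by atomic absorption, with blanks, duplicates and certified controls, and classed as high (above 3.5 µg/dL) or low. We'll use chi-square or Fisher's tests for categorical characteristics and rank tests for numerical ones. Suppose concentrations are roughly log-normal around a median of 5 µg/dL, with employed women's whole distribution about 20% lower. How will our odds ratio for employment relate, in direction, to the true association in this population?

I first wonder whether splitting at 3.5 µg/dL could distort the direction. A cutoff can mislead when groups differ in spread so that their cumulative distributions cross. Here, though, the employed women's whole distribution is about 20% lower, so a smaller fraction of them will exceed any cutoff. Dichotomizing loses information but cannot reverse that population relationship.

Could the cutoff leave too few women classed as low for the sample to show it? For a rough estimate, I'll assume a natural-log standard deviation of 0.6 and medians of 5.4 µg/dL for unemployed women and 4.3 for employed women. About 76% and 63% would then be high, giving an odds ratio near 0.55. If around a third of the 510 are employed, the 95% interval would be roughly 0.35 to 0.8. A chance reversal would be very unlikely unless employment were rare or the spread much wider.

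I also consider that employed women might live farther from the mine. That could explain why their lead is lower, which matters for causal claims, but the association would still be real among the registered women being randomly sampled.

I therefore expect your odds ratio to point in the same direction as the true association, falling below 1 for high lead in employed versus unemployed women. Its size is not the percentage reduction in concentration, so I'd also regress log blood lead on employment, which should give a geometric mean ratio near 0.8.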